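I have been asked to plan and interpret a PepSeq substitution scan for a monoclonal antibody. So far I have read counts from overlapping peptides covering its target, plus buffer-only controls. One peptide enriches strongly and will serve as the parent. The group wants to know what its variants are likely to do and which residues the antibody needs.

My parent has no cysteine, so my first prediction is that adding one will lower enrichment wherever it goes, even far from the epitope. It is tempting to argue that dimers would bind with greater avidity, but a loss is the expectation in this assay. Disulfides might explain the loss, though that is untested. I should not expect the other flanking variants to match wild type either. They can move substantially up or down, with no consistent trend by amino acid.

I will locate the epitope from the overlaps, then trim each end, holding length constant by padding the opposite end with alanine, glycine, serine and threonine. Next I will test all 19 substitutions at every position in triplicate, alongside wild type and plenty of nonbinders. If space is short, I will repeat each substitution at several flanking positions to separate amino acid from position.

For scoring, I will convert counts to reads per million, bin peptides by abundance in buffer-only controls, and subtract each peptide's control mean. Then Z = (value − bin mean) / bin standard deviation, with both statistics taken from the bin's 95% highest-density interval.

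Before calling contacts, I will group flanking variants by introduced amino acid and compare them with the wild-type range. The median ratio of cysteine-variant Z to wild-type Z gives my penalty, and the spread of the rest shows what context alone can do.

With my strong parent, I can call a position critical when at least 12 of 19 substitutions give mean Z below 5. Cysteine alone never justifies a call. Critical positions should fall inside the trimmed epitope, and important affinity claims will need an independent measurement such as surface plasmon resonance.

The cysteine evidence is narrow, so my own flanks are the check. I will not assume it holds under reducing conditions, in folded proteins or on other platforms.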